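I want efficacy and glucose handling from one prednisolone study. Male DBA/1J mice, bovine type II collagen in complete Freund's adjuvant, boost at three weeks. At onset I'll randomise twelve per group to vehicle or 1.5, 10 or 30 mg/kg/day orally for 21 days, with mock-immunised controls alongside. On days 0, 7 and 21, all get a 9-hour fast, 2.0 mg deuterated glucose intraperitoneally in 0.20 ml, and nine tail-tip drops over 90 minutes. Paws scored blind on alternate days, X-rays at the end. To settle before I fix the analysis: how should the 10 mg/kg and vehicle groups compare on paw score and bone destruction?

A mouse entering this study already has anti-collagen antibodies, primed T cells and inflamed joints. On each test day it goes nine hours without food, is restrained and injected, and is then sampled repeatedly for 90 minutes. Its corticosterone rises, and both this and fasting can temporarily dampen inflammation. If that suppressed arthritis in the vehicle group, the apparent drug effect would shrink.

To hide the effect, however, three brief episodes would have to rival 21 days of prednisolone at a substantial anti-inflammatory dose. The mouse feeds again and its stress response subsides within hours, while the antibodies and invading synovium persist. The first test also comes after onset, so it cannot disturb priming. Prednisolone-treated mice may mount a smaller corticosterone response because their adrenal axis is suppressed, but that difference is minor beside their drug exposure. Bone erosion accumulates over weeks and should be particularly insensitive to these interruptions.

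The glucose and bleeding are also modest burdens. A 2.0 mg dose is roughly 80 mg/kg in a 25 g mouse, far below a conventional tolerance-test load. Nine small drops amount to roughly 50–100 µl from a blood volume near 1.8 ml, with at least a week for recovery, and every group is treated alike.

Prednisolone can itself reduce bone formation. Over three weeks, though, generalised thinning should be much less conspicuous on paw radiographs than the focal destruction caused by untreated arthritis.

The 10 mg/kg group should therefore have clearly lower paw scores and less radiographic bone destruction than vehicle. Vehicle scores should climb and then plateau, while treated scores should separate within about the first week and stay lower, without necessarily reaching mock-immunised levels. The analysis can compare paw score over the treatment period, adjusted for score at onset, and terminal erosion score, with paws scored before fasting whenever the two coincide.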